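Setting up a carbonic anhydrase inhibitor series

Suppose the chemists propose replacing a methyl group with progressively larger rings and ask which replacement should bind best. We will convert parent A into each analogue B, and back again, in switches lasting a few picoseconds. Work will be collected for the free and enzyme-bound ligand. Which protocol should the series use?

1. Consider enveloping distribution sampling (EDS) with negative smoothness, because linear coupling wastes more work in rapid hydration switches. That advantage hasn't been established for proteins.
2. Build U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]. To suit each pair, take E = (1−λ)μ_A+λμ_B and s = −10kT/(|μ_A−μ_B|+2σ_A+2σ_B), using end-state means and standard deviations of U_B−U_A. Add E(1) to ΔG to cancel the offset.
3. Pilot both protocols with 50–100 switches each way. Identical snapshots, soft-core settings and timing isolate the path's effect.
4. Choose EDS if its dissipation, (⟨W_forward⟩+⟨W_backward⟩)/2, is lower well beyond bootstrap error and its forward and negated backward distributions overlap. Failing that, keep our standard protocol, lengthened until they do.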